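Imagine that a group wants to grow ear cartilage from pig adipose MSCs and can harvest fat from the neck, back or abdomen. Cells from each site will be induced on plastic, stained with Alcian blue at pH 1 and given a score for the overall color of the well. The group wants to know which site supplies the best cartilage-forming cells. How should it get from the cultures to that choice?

The color arises when a positively charged dye binds sulfated glycosaminoglycans, which remain negatively charged at pH 1. Cells make these molecules internally and then export them, and many tissues besides cartilage contain them. Leaving background aside, we can write:

Total blue = cell-associated blue + blue in deposited matrix.

One total cannot determine two terms, so equal scores need not mean equal deposition. Neither term directly measures what the cells will build in 3D. Equine cord MSCs show that the gap matters, since sources with comparably blue monolayers make abundant cartilage matrix in one case and little in the other. Pig adipose cells lie outside that evidence, so the working assumption is that their blueness leaves capacity unconfirmed.

The first step follows from the sum. Recover the information that the score throws away by viewing coded induced and uninduced wells at 20× with phase contrast and recording whether the dye is intracellular or extracellular.

It is tempting to select on the second term alone. However, cell-associated blue may be a trait of a tissue source with no bearing on capacity, and such a rule could then misclassify good cells. Measuring matrix in 3D works whichever is true.

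The second step is therefore to make constructs. For each fat depot, place 500,000 cells in 20 µl on each 5 × 2 mm type I/III collagen sponge and wait 1 hour at 37 °C. Induce at 21% oxygen for 28 days in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Sponges without growth factors provide the baseline.

The third step is to identify the tissue, because glycosaminoglycan alone does not define cartilage. Pair safranin O with type II collagen protein and Col2a1, Acan and Sox9 mRNA, adding type I collagen for fibrous matrix and alizarin red for mineral. Harvest from the depot whose constructs contain the most matrix rich in proteoglycan and type II collagen.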